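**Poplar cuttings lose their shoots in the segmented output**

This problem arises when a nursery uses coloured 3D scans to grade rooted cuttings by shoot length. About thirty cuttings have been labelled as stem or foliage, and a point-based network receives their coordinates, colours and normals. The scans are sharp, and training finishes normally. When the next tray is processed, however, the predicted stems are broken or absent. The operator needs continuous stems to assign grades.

Retrain with coordinate jitter, including levels that smear the cuttings beyond recognition. Keeping noise below shoot thickness probably leaves the network free to memorise where training stems lie. At about 4-11% of plant height, it may turn to colour and normals instead, and stem F1 can improve by roughly 15 points.

Set each cutting's height to one and obtain normals from the undisturbed surface. Whenever it is read for training, perturb every coordinate independently with Gaussian noise, making sure the software does not clip it. Keep the original colours, normals and labels, and never perturb evaluation scans.

Try standard deviations of 0, 0.02, 0.04, 0.08 and 0.12, and add higher ones if the last is still gaining. Average validation stem F1 over several seeds and adopt a level where the curve is flat.

The benefit is not established for poplar, so check it on cuttings withheld from tuning. Keep the gentle settings as candidates, particularly if your software recalculates normals after augmentation or uses only coordinates, since strong noise could then make matters worse.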